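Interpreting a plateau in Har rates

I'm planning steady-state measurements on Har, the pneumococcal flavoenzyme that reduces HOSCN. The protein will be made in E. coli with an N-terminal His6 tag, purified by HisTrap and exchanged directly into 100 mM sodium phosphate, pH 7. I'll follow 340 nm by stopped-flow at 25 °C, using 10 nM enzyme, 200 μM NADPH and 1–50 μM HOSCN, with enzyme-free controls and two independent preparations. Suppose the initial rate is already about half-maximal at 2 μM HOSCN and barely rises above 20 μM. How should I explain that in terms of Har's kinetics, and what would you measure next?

If this interpretation went wrong despite clean controls, I would look first at the lowest concentrations. Consuming 1 μM HOSCN changes absorbance by only about 0.006, and at an illustrative 100 turnovers per second the substrate lasts a few seconds. Stopped-flow can resolve that, provided you fit early slopes or whole progress curves. Late slopes would inflate the apparent Km, but would not explain a plateau at 20–50 μM.

Both preparations also share the tag, so their agreement cannot exclude its influence. However, a short terminal tag is unlikely to create saturation, and nothing here suggests that it disrupts folding or access.

Your curve fits ordinary saturation with an apparent Km near 2 μM, which predicts 91% of maximum at 20 μM and 96% at 50 μM. Har captures HOSCN efficiently, and another step then limits turnover, plausibly flavin reduction by NADPH or product release. The Km is therefore not a binding constant, and the maximum applies to 200 μM NADPH.

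Next, vary NADPH at 50 μM HOSCN, compare NADH, and measure FAD occupancy to normalise turnover. Then follow flavin reduction anaerobically by stopped-flow. A reduction rate matching turnover would identify the limiting step.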